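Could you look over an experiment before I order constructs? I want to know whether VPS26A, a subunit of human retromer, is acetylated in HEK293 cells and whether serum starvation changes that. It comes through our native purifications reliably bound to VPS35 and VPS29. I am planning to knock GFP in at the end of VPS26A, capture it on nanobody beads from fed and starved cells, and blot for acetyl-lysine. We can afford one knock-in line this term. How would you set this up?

Spend your knock-in on VPS35, and leave VPS26A untagged. Retromer holds together, so the partner will bring down your protein with both of its natural ends.

A terminal tag can suppress acetylation of the protein carrying it, even when cells grow well and the complex assembles. A blank VPS26A-GFP band would therefore leave your question open. Switching to a short epitope is no guarantee, and neither is keeping the tag far from candidate lysines, because a terminus may be needed for modification elsewhere.

Here is how I would proceed.

1. Make the VPS35-GFP line and check that it recovers VPS26A well. The fusion should run far above your target.
2. Lyse fed and starved cells under native conditions with deacetylase inhibitors. Use washes that you know retromer survives, and process the parental line as a background control.
3. Divide each eluate between a silver stain and blots. Check on the actual gel that VPS26A is clear of its neighbors.
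4. Confirm that band by mass spectrometry, or by its loss in a VPS26A knockout.
5. Probe with two independent anti-acetyl-lysine antibodies if you can, since they recognize different sites.
6. For each lane, divide the acetyl signal at the untagged VPS26A band by the amount of VPS26A recovered. Compare these ratios between fed and starved replicates. If VPS35-GFP is blank, draw no conclusion about VPS35.

Should you later need tagged VPS26A for imaging or plasmid-borne mutants, first compare its ratio with that of the native protein. Also test any mapped lysines by mutation before assuming that they account for the blot.

This precaution rests on unquantified blots of one yeast protein, the septin Shs1, so VPS26A may well tolerate a tag. The tag on VPS35 could have effects too, which you can check by precipitating from parental cells with an antibody against native VPS26A.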